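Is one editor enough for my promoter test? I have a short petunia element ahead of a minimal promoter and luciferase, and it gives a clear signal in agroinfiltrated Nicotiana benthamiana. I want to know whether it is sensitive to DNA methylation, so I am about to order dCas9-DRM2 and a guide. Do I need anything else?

Order the demethylase dCas9-TET1 too, plus dead versions of both enzymes. Your leaves may methylate the reporter themselves, so DRM2 could miss a dependence that removal exposes. Try middle and end guides individually against a scrambled guide within leaves. If only active TET1 lowers the signal, methylation supports activity, whereas a rise indicates repression. This advice rests on little direct evidence, so confirm starting methylation and editing by bisulfite sequencing. If there is no room for more, test addition in methylation-free budding yeast, though a negative there won't settle things for petunia.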